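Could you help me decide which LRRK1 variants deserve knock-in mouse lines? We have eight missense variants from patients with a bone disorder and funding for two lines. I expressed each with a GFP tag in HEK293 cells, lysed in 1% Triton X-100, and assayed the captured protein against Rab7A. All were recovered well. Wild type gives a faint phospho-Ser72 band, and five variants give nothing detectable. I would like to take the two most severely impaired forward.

Repeat the panel from fresh cells lysed in 0.3% (w/v) CHAPS before choosing any mice. LRRK1 isolated in 1% Triton is recovered normally but has low activity, while CHAPS or 1% digitonin keeps it nearer the recombinant level. With wild type barely visible, a mild defect and a dead enzyme can both give blank lanes.

Evidence for this detergent effect is limited, so first process wild type in both buffers, alongside recombinant LRRK1. Then run all eight variants in CHAPS, with Triton-free washes and a kinase-inactive control.

For each reaction, calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. Subtract the inactive control's value and express the result relative to wild type. Choose variants that stay near background in independent preparations while wild type is clearly active. Do not rescale your old numbers, since no correction can rank undetectable bands.

If you confirm the candidates by blotting cellular phospho-Rab7A, Triton is suitable. The milder detergents extract only about half as much Rab7A, so keep one detergent throughout that comparison.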